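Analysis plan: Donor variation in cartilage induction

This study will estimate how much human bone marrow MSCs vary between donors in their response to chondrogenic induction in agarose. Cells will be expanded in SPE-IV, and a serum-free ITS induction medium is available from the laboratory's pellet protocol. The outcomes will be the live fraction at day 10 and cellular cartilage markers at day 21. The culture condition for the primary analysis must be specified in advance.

All gels will receive induction medium containing 5% SPE-IV from embedding until harvest. This addition sustains good day-10 viability while allowing differentiation. The unmodified formulation, though sufficient for pellets, does not keep these cells alive in agarose, so donor comparisons made in it would be confounded by cell death.

Chondrocyte gels will not be accepted as validation of the medium, because chondrocytes appear to survive where these MSCs do not. Viability will be scored in intact gels. Both outcomes will be averaged within each donor, and the primary analysis will use supplemented cultures only.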